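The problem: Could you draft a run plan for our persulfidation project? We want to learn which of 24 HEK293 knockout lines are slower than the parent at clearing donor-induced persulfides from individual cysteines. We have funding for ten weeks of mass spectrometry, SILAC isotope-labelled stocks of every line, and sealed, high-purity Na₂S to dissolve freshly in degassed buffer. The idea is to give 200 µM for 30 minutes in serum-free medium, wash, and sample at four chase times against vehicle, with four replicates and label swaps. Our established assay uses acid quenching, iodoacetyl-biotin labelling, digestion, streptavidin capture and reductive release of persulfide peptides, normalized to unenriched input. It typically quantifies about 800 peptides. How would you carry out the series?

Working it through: A clearance screen needs a reproducible pulse of persulfide to clear, so the plan depends on which step could fail to deliver or measure one.

Differences in protein abundance could mimic clearance, but normalization to input covers that. Label bias is handled by the swaps, and exchange after lysis is limited by acid quenching. Reductive release can also recover some ordinary disulfide-linked peptides, though a stable background of these would appear in vehicle samples too.

The donor is less secure. As a matter of known chemistry, sulfide cannot persulfidate a reduced thiol directly. It needs an oxidized cysteine or must itself be oxidized, and much of the apparent activity of Na₂S solutions comes from contaminating polysulfides. Sealed, pure salt in degassed buffer minimizes exactly those species. Mitochondrial sulfide oxidation and cystine in the medium may still supply enough, so failure is only a risk. However, the pulse could be weak, vary with each knockout's metabolism, or strengthen over ten weeks as an opened bottle oxidizes. Results with sulfide salts differ between labs, from almost no induction to a clear rise. The usual 800 peptides show assay coverage, without showing that any are induced.

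This concern is serious enough to justify spending the first week on the parent alone, comparing the proposed pulse with vehicle and a short dose series of a defined polysulfide such as Na₂S₂. Polysulfide is the likelier choice, at the lowest well-tolerated dose giving a clear rise and measurable decay. Na₂S stays only if it achieves the same. The chosen donor should be divided into sealed, single-use portions.

The series then runs as four replicate blocks, each containing all 24 lines in random order. Every knockout is pulsed beside oppositely labelled parent from the same donor solution and mixed with it after quenching, with labels swapped between blocks. The four chase times begin at washout. With vehicles and inputs, this means 1,536 injections, or about 25 daily for nine weeks, which requires short gradients.

Lines are finally ranked by each induced site's fractional decay from its own starting excess over vehicle, relative to the paired parent.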